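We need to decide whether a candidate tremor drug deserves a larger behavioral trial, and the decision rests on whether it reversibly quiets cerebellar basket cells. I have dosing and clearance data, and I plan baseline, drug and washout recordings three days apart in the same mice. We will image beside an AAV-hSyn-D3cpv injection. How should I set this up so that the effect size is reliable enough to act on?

Most people would wait three weeks for expression, but cell death could then masquerade as irreversible suppression. These cells are bright by days 3–4 and may stay usable only until about day 6, or day 12 with intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus). Use mannitol and finish by day 10. Your latest start is deadline − (sessions − 1) × spacing, or day 4. Train before injecting, allow three days of recovery, and record on days 4, 7 and 10. That leaves no slack and the evidence is sparse, so first check survival with serial pilot stacks.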